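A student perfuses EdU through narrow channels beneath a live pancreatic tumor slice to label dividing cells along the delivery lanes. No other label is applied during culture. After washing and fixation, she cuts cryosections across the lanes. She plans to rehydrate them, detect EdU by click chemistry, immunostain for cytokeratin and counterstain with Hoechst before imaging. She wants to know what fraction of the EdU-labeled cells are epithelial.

**When must sections be imaged before rehydration?**
They must be imaged dry when the map comes from Hoechst or SYTOX Green applied to live tissue. These dyes can spread to all nuclei on wetting, despite fixation.

**Does that concern apply here?**
It does not. EdU is covalently incorporated into DNA, so buffer cannot move it. Her Hoechst is only a counterstain, intended to reach every nucleus.

**How should she proceed?**
She should stain and image as planned, then divide the number of cells positive for both EdU and cytokeratin by all EdU-positive cells.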